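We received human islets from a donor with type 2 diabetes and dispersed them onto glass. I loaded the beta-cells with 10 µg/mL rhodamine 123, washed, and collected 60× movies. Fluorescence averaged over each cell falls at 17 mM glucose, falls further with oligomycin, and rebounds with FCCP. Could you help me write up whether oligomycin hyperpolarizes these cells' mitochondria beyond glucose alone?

Your averages include the mitochondria, whose supposedly fixed, quenched fluorescence can dim with oligomycin regardless of potential. That is known in insulinoma cells but needs checking in primary cells, and diabetic beta-cells can truly hyperpolarize.

Before writing, high-pass filter the images and maximum-project them over time to locate nuclear zones that mitochondria never cross. Plot those zones' unfiltered intensity, background-subtracted and baseline-normalized, beside the filtered mitochondrial signal. Make sure FCCP brightens the nuclei.

Claim further hyperpolarization only if oligomycin darkens the nuclei too, since that reflects dye leaving the cytosol.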